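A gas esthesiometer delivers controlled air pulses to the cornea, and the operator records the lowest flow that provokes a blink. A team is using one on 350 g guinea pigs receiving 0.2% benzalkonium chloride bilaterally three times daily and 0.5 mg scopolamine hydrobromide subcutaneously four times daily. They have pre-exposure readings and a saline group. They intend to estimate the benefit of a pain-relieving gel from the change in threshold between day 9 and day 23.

The right schedule follows from what sets the threshold. As a bookkeeping model, write

T(t) = N + I(t) − S(t) + A(t),

where N is the normal threshold, I is sensory loss from injury, S is sensitization and A is analgesia. Higher flow means lower sensitivity.

Around day 10, the cornea is edematous, sometimes ulcerated, and barely responsive, probably because I dominates. By day 21, under the same dosing, gross injury has mostly subsided and S dominates. Thus T passes from above normal to below it. The reversal occurs in the eye, so replacing a filament with air does not avoid it.

A change from an untreated baseline equals

ΔT = ΔI − ΔS + A.

Between days 9 and 23, ΔI − ΔS is strongly negative, so even a useful gel could appear to increase pain. Subtracting a vehicle group's change does not fully help, because the gel might also alter healing. Treatment must start after the reversal.

1. Continue induction through the numb period, with veterinary supervision and predefined humane endpoints for worsening ulcers.
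2. Move the baseline to day 21. Record spontaneous blinks and eyelid opening before delivering pulses.
3. Randomize only when edema and ulcers have largely resolved, staining and tear deficiency remain, and T is below saline values. Failing that, reassess welfare and measure later.
4. Apply gel or vehicle from day 22 through day 35, maintaining both inducing agents so that withdrawal does not change S.
5. Estimate A = mean ΔT(gel) − mean ΔT(vehicle) over identical dates, since sensitization tends to keep growing. Verify that vehicle animals remain hypersensitive.
6. Accept a rise toward N as analgesia only if the cornea has not deteriorated, because I also raises T.

Support for this timing is limited and comes from filament testing, with the crossover unmapped. Confirm it by pairing air thresholds with slit-lamp examinations for at least three weeks.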